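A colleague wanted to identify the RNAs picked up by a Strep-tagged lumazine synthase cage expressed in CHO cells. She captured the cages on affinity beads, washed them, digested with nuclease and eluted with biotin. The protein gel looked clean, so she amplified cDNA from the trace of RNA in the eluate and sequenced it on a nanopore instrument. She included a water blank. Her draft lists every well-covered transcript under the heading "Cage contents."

The heading goes beyond the data. Cellular complexes can stick to beads and may protect RNA from digestion while barely registering on a protein gel. With so little RNA in the eluate, they could explain most of the list. Water reveals only contamination from reagents and handling.

She should repeat the capture beside an equal number of mock-transfected CHO cells, preferably in three independent pairs. Bead quantity, washes, digestion, elution fraction and library preparation must all match, and the mock eluate should go forward even if its RNA is barely detectable.

Each transcript is then judged by its counts per million in the cage eluate relative to the mock eluate. An eightfold excess with adjusted p below 0.01 in edgeR is a reasonable opening threshold. These cutoffs come from limited gradient work, so she should make them stricter if comparing mocks produces hits.

Equal-volume RT-qPCR should follow, along with nuclease treatment of both eluates before and after conditions that open the cages. Transcripts lacking enrichment cannot be told apart from background, even though the cages might capture some indiscriminately.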